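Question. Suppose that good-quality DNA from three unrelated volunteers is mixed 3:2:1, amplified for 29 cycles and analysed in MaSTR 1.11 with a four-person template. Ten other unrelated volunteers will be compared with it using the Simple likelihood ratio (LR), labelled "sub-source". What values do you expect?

Model answer. The template imposes a count, and when an imposed quantity is wrong, the fitted ones take up its error. Forcing a pollutant uptake curve through zero, for instance, pushes an unmodelled early burst into the rate constant.

Here the fit must accommodate a nonexistent fourth donor. The Simple LR ignores contributor position, probably letting strangers match different components at different loci, and a spare component adds opportunities. Expect values above 1, falsely supporting inclusion, though evidence on their size is thin.

Report the Overall LR despite its "sub-sub-source" label. It multiplies across loci within each position and then averages, so it addresses whether someone contributed at all. It should leave these ten below or near 1. Rerun with three contributors, where both LRs should fall far below 1.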